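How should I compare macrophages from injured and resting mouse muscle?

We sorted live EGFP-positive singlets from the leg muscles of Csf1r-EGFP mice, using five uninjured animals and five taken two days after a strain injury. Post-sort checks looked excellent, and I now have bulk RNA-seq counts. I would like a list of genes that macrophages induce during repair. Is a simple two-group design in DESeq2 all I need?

**Best answer:** The design is fine, but your sort has not established that these are macrophages. Csf1r-EGFP also labels neutrophils, monocytes and some dendritic cells. Zebrafish workers face the same difficulty with mpeg1.1:GFP, which even in five-day larvae is expressed by metaphocytes, neutrophils, and NK-like and dendritic-like cells. Cells that make the reporter themselves survive autofluorescence gating and count as pure on reanalysis.

Your signal is (1 − f)M + fC, with M and C being expression in macrophages and other cells, and f the others' share of RNA. Suppose injury takes f from zero to 0.1. A gene fiftyfold higher in those cells then rises about sixfold without any regulation.

Look for *Ly6g*, *Cxcr2* and *S100a8* climbing together, which suggests neutrophils. The real remedy, though, is a new sort with independent markers. Require CD64 and MerTK, exclude Ly6G, and set boundaries with fluorescence-minus-one controls. Test that panel in your muscle by single-cell sequencing of retained and rejected green cells, since it may lose newly recruited macrophages. Then freeze the gates across animals. Until then, attribute your results to Csf1r-EGFP-positive cells.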